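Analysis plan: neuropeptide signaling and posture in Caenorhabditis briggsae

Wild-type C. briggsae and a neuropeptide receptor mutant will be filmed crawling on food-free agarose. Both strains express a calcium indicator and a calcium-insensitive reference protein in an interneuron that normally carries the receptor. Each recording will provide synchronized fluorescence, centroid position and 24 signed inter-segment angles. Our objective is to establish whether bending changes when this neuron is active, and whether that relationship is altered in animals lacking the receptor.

Every posture will be divided into an undulation mode and a turning mode before any comparison is made. Because their amplitudes tend to be inversely related, the strains could have matching total bending while shifting between modes quite differently. Signed means and phase statistics are not adequate substitutes, as amplitude changes need not have a consistent side or phase.

**Decomposition.** We will derive eigenworms by principal component analysis of pooled wild-type C. briggsae frames covering travel and turning. This basis will also serve for the mutant, keeping amplitudes comparable. For angle vector θ, undulation is u = (θ·e₁)e₁ + (θ·e₂)e₂, and turning is the full residual, r = θ − u.

**Outcomes.** The primary outcomes are U = Σ|uᵢ| and T = Σ|rᵢ|. Total bending, Σ|θᵢ|, is secondary and will be computed from the raw angles because it need not equal U + T.

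**Acceptance criteria.** Prior neural evidence extends to only one C. elegans neuron, so validation will precede testing. The leading four eigenworms should account for approximately 85% or more of postural variance. In both strains, u must display regular travelling waves with frequency tracking speed, and T must increase with track curvature. Frames with extreme T will be reviewed for segmentation errors. A severely abnormal mutant gait will require revalidation.

**Event analysis.** All outcomes will be averaged around calcium peaks within forward runs, regardless of whole-recording correlations. Baseline and peak windows will start at one to two seconds and be matched to transient duration. Reversals and pauses will be treated separately because of their own potential calcium signals. Per-animal changes will then be compared between genotypes.

**Controls.** We will repeat the procedure on time-shifted calcium traces and on reference fluorescence.

**Interpretation.** Opposing changes in U and T will count as a single shift in bending type, with no inference about command versus feedback. An unchanged total will not be described as cancellation unless the separate modes show it.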